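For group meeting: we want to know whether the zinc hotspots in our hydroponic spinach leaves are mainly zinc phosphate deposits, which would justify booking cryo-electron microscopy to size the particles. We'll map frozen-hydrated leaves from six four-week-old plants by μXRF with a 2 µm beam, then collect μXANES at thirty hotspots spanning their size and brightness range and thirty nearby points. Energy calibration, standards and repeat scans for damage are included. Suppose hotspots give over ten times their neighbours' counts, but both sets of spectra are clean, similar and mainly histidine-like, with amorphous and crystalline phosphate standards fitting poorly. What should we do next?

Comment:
A spectrum collected at a hotspot includes all the zinc along the beam's path through the leaf, so our first question is whether surrounding tissue could hide a small phosphate particle. The counts argue against that. If neighbouring points represent the background, a tenfold excess means roughly nine tenths of the signal comes from the hotspot itself. Phosphate supplying that excess would dominate the spectrum, even if the particles were smaller than our 2 µm beam.

Self-absorption deserves more thought, since fitting fluorescence spectra works best for thin or dilute material, and a mineral deposit is concentrated. It could flatten the white line and spoil a phosphate fit. However, the absorption length in zinc phosphate just above the edge is a few tens of micrometres, so micron-sized deposits would be only mildly distorted. Larger ones would suffer more, just as detector dead time would affect the brightest most. Our thirty hotspots span both size and brightness, and neither effect should make them all resemble their dilute neighbours.

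We might also worry about having the wrong phosphate reference, because deposits in plants are often poorly ordered. Yet the amorphous standard fails along with the crystalline one, on clean, calibrated spectra. XANES is less decisive among similar nitrogen and oxygen ligands, so we should keep saying histidine-like, but the booking does not depend on naming the exact ligand.

Finally, preparation or irradiation could have altered the zinc. Keeping leaves frozen and hydrated limits redistribution and ligand exchange, and our repeat scans would reveal progressive damage. Wholesale conversion of a mineral into an organic complex within ice is implausible. Cells or vacuoles holding more of the same complex explain the observations much more simply.

Given that outcome, we would be confident that the hotspots in these leaves are not mainly zinc phosphate, although a minor fraction could go undetected. We would report local concentrations of zinc with histidine-like coordination and leave the cryo-electron microscopy unbooked.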